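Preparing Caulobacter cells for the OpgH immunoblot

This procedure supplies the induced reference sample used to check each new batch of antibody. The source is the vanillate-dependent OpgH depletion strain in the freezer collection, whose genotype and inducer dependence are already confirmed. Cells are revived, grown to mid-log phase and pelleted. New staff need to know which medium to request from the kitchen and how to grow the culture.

1. Request ordinary PYE. M2G is needed when this strain is being built or given another construct, because recovery of new strains can fail in PYE. Here you are only growing a finished strain, which does well in PYE with inducer.
2. Streak the stock on PYE agar with 0.5 mM vanillate at 30°C, since the cells need continued OpgH expression.
3. Inoculate a single colony into PYE broth with the same vanillate concentration to keep the sample induced.
4. Harvest at mid-log phase so that reference pellets are comparable between batches.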